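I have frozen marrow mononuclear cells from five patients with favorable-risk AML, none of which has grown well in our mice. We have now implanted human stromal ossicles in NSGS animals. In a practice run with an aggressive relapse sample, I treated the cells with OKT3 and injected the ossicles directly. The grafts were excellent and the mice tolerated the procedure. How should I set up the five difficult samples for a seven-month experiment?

The natural choice is to repeat the direct injection so that no cells are lost during homing, but that can let T cells escape OKT3. With a slow sample, they may cause graft-versus-host disease before any leukemia is established. Your practice run offers little reassurance, because vigorous AML seems to suppress or outcompete surviving T cells.

Switch to intravenous delivery. The same brief pretreatment controls T cells more reliably by that route, and the leukemia settles in ossicles about equally well without irradiation.

Start when the ossicles are 4–8 weeks old. Hold the thawed cells with OKT3 at 1 µg per million for 15–30 minutes, then inject the unwashed suspension into a vein at 0.4–1.0 million cells per mouse. For each patient, also inject animals that have no ossicles, so you can measure the benefit of the niche.

Weigh and examine the mice regularly. Each month, run a blood panel of human CD45, CD3, CD33, CD34 and CD14, and keep two scores. Engraftment means at least 1% human CD45-positive cells carrying CD33, CD34 or CD14. T-cell expansion means at least 1% carrying CD3, and it calls for more frequent welfare checks.

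Finish near week 30 unless a humane endpoint comes first. Process the ossicles individually and the mouse marrow separately, even when blood is negative, because small grafts live mostly in the implants. Sort blasts to verify the patient mutations, then compare allele frequencies in replicate mice with the input to see whether the clones were preserved. Some of the five may not grow by any route.

Should local injection become necessary, use purified blasts or physically T-cell-depleted material. The evidence for the route effect is limited and other laboratories have had mixed results, so test it by tracking CD3 and ossicle engraftment with one of your difficult samples first.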